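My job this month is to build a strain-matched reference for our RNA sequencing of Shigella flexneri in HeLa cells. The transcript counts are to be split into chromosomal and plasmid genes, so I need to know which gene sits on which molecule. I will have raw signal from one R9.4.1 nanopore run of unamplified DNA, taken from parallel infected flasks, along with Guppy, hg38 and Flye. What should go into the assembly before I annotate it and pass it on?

Shigella DNA carries 6-methyladenine (6mA) placed by the Dam methyltransferase, an enzyme that mammals lack. That gives me positive evidence that a read is bacterial, with no bacterial reference needed. Failure to align to hg38 gives me no such evidence.

This matters for the counts. With Shigella in cultured human cells, assembling everything left after host subtraction makes false plasmids out of human repeats and tangles the chromosome with the largest plasmid. I would be annotating human sequence as bacterial and blurring the very division my colleagues want to measure. So my order of work is as follows.

1. I will basecall with Guppy's all-context modification model and make sure the modification tags survive each file conversion.
2. I will remove reads that align to hg38. The rest are only candidates, so I won't quote their number as bacterial depth. Random subsampling would enrich nothing.
3. I will keep a candidate only if it has 6mA at one or more Dam recognition sites in its own sequence. This is the step the reference depends on, and it works even if about nine-tenths of the pool goes. Shigella also has Dcm cytosine methylation, but those calls don't usefully sort unaligned reads.
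4. I will assemble the retained reads in Flye.

That gives a chromosome and plasmids consistent with the known genome. The chromosome can still come out in a few pieces of uncertain orientation, so I should tell whoever analyses operons not to infer gene order across the breaks.

The RNA reads need no such selection, since they will simply be mapped to the finished reference. I will annotate the assembly made from Dam-marked reads, keep any chromosome pieces as separate records, and hand that over for counting.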